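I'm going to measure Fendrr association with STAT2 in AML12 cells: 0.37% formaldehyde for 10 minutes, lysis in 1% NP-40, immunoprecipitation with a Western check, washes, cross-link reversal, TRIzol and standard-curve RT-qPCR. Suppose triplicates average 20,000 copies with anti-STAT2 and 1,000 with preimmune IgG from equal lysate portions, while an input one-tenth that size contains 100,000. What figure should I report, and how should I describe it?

I first need to put the input on the same scale. A tenth-sized portion contains 100,000 copies, so each immunoprecipitation started with 1,000,000. Anti-STAT2 recovers 2% and IgG recovers 0.1%, giving a 20-fold enrichment and a net recovery of 1.9%.

Could cross-linking be dragging down RNA indiscriminately? Ordinary sticking to beads and antibody would have to be twenty times the measured background to explain the signal. IgG does not capture RNA trapped with STAT2 itself, but 0.37% formaldehyde for ten minutes is mild, roughly a third of the usual chromatin dose. I would not expect it to tether 2% of cellular RNA to one modestly abundant protein. An unrelated transcript measured in the same eluates would establish selectivity, although its recovery would not alter Fendrr's figure.

I also wonder about losses. Thousands of copies are comfortably quantifiable, and incomplete cross-link reversal should largely cancel if the input is processed alike. Incomplete cross-linking and capture do not cancel, so recovery is not the fraction bound in living cells.

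I would report Fendrr recovery as 2.0% of input with anti-STAT2 versus 0.10% with preimmune IgG, a 20-fold enrichment, with the spread of the triplicates. I would describe this as association with STAT2-containing complexes in formaldehyde-cross-linked AML12 cells, without claiming direct binding.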